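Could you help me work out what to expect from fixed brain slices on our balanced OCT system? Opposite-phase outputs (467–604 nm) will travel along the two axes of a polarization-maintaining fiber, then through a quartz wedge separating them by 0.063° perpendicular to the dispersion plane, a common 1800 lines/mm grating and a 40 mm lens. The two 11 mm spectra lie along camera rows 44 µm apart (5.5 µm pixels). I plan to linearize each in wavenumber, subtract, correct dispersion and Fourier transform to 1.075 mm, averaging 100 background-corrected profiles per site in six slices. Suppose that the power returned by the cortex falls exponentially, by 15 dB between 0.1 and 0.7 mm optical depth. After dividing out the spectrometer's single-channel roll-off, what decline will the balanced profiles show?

Subtracting opposite-phase spectra doubles the fringe amplitude, adding about 6 dB at every depth. A constant gain leaves the decline unchanged, as does unequal grating efficiency for the two polarizations. The single-channel roll-off correction fails only if combining the channels introduces a loss that depends on depth.

Misregistration along the wavelength direction could do this, because a given pixel offset produces a larger phase error in the finer fringes from deep reflectors. Each spectrum covers 2,000 pixels, and the 1.075 mm range corresponds to about π radians per pixel. At 0.7 mm, the fringe therefore advances roughly 2 radians per pixel. A residual offset of s pixels multiplies the balanced amplitude by the cosine of half the phase error, or roughly cos(s). Half a pixel would cost about 1 dB, and a whole pixel about 5 dB.

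The likely offset is much smaller. Both beams leave the same fiber core and share the grating, lens and camera, and the wedge separates them perpendicular to the dispersion. An out-of-plane angle of 1.1 mrad affects diffraction only at second order, giving a shift of roughly 0.01 pixel or less. Even a 1° error in wedge or camera rotation shifts one spectrum by just 0.14 pixel across the 44 µm separation, costing about 0.1 dB. Linearizing each spectrum onto a common wavenumber grid reduces this further.

The fiber's birefringence might also seem to disturb the phase relationship. However, interference has already occurred before the light enters it. Sample and reference light within each channel receive the same delay, so the spectral fringes stay in opposite phase.

The corrected balanced profiles should therefore fall by about 15 dB between 0.1 and 0.7 mm, provided the deep signal remains above the noise floor. That is a straight line of about 25 dB per millimetre of optical depth, or a 32-fold fall in power.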